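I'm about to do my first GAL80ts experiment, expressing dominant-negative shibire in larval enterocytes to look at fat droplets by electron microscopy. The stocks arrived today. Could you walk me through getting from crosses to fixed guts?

1. Expand the stocks, then cross Myo1A-GAL4, tub-GAL80ts virgins to UAS-shibire K44A males at 18°C. Cross the driver to w1118 as your control, and select against any balancers using larval markers.
2. Collect eggs for about six hours and rear uncrowded at 18°C until early third instar, roughly six days.
3. Shift both genotypes to prewarmed food at 29 to 30°C and plan to fix about 6 hours later, because droplets build up within hours but largely disappear by 24. That timing is for second instars, so pilot 0, 3, 6, 9, 12 and 24 hours with a lipid stain and pick the earliest strong loading. Use dyed food because prolonged blockade can stop feeding.
4. Dissect feeding larvae directly in 2.5% glutaraldehyde, 2% formaldehyde and 0.1 M cacodylate, pH 7.4, with fume extraction. Keep the same posterior midgut region throughout.
5. Fix for two hours at room temperature, then overnight at 4°C.

Book your EM facility now and request 1% osmium postfixation, ideally imidazole-buffered, to preserve the droplets.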